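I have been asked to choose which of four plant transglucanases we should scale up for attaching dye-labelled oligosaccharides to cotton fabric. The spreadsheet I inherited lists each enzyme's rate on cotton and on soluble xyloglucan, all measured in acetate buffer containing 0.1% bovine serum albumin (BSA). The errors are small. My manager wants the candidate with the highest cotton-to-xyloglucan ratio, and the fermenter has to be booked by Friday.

I cannot rank these yet. With so little BSA, enzyme may stick to cotton and reach few chains, depressing the ratios, perhaps unequally. Around 3% can boost cotton activity while scarcely affecting soluble donors, though each candidate needs checking.

I will titrate 0–10% BSA on both donors at fixed loading. I will also incubate enzyme on cotton overnight without acceptor, elute for six hours, and divide the eluate's xyloglucan activity by that of a matched cotton-free control. Recovery climbing with BSA would support sticking. I will compare candidates once their ratios level off.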